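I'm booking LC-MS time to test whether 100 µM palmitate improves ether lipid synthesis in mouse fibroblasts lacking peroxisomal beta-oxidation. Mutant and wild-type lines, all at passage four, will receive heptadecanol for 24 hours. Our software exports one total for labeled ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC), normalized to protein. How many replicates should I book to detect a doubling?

Culture age is the familiar concern with fibroblasts, but your passages are matched.

First ask what is supposed to double, because your export merges two classes. An unresponsive component waters down a responsive one. Geneticists meet this when a regulatory protein's signature, clear in one cell type's open DNA, disappears among regions pooled from the whole tissue.

PC may be your unresponsive component. In HeLa mutants, palmitate almost fully restores labeled ether PE without changing PC, and in wild type it markedly lowers PC. The evidence is thin and the mechanism unsettled, so in fibroblasts this is only a suspicion. If it holds, PE could double while the total rises too little for your design to detect.

Book a pilot that keeps the classes apart. Run both genotypes with and without palmitate, each with 40 µM heptadecanol or vehicle. Confirm that PE(O-39:7) and PC(O-37:4) are abundant and rise with labeling time, subtract their vehicle values, and plot each to see whether they diverge. Then calculate replicates from the PE marker's variability, keeping PC as a secondary readout.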